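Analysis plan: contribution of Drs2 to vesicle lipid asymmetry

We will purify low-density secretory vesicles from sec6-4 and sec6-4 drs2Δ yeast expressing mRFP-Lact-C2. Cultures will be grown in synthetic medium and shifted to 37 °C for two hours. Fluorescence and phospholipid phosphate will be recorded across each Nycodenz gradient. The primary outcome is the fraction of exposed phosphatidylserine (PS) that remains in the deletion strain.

The natural first calculation divides the mutant's fluorescence per phospholipid by the parent's. That would understate any defect, because both values include signal unrelated to PS. In synthetic medium, this can approach two-thirds of the parental reading, shrinking apparent losses about threefold. Equal probe expression does not cancel it.

Every preparation will therefore include sec6-4 cho1Δ cells, which make no PS, carrying the same probe. All strains will share one medium containing 1 mM ethanolamine. The background varies with medium and its size is poorly established, so only our own measurement will be used.

From fluorescence per phospholipid around the Pma1-containing peak, we will calculate:

Relative exposure = (drs2Δ − cho1Δ) / (parent − cho1Δ).

We will report the mean and confidence interval across independent preparations, since subtraction magnifies uncertainty, and test the mutant against both controls. A match to cho1Δ will be reported as no detectable exposed PS. Overlapping controls will make the assay uninformative.

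This calculation assumes equal background and a linear response, both unproven. We will measure total vesicle PS before attributing a loss to flipping.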